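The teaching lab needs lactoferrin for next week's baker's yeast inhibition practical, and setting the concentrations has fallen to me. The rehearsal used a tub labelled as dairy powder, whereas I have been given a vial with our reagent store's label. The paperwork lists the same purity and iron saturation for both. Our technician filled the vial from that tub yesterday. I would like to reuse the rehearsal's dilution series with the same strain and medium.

Matching paperwork can come from different products with similar specifications or from one material in two containers. With different products, I would check fragments and vary iron separately, because intact lactoferrin can be roughly 16-fold weaker than fragment-rich powder at similar binding capacity. My vial came out of the rehearsal tub yesterday, so its fragment content and iron status are the same. I can expect the same potency. I will prepare the stock as before, reuse the dilution series and include the usual growth and sterility controls.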